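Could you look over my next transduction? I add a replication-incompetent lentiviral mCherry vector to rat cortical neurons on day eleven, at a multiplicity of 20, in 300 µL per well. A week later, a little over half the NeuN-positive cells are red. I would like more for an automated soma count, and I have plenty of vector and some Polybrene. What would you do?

The usual fixes are more vector or Polybrene, but Polybrene harms neurons, and neither removes the hyaluronan matrix that probably shields yours. I would digest it.

Prepare hyaluronidase that morning at 90 U/mL in complete medium. Leave 200 µL per well minus your vector volume, then add 100 µL of warm enzyme and your usual vector, giving 30 U/mL. Keep both on for 48 hours or longer. Expect more red neurons at one week without noticeably more death. The evidence is modest, so confirm both against wells receiving only vector.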